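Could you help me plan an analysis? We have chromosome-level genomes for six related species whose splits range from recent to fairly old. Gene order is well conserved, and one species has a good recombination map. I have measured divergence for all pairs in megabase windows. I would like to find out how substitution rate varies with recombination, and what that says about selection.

Start by seeing whether divergence rises toward the chromosome ends in your older pairs. If so, obtain divergence–recombination covariances with and without the outer quarter on each side, and test nearby cutoffs. Plot both series against split time and report both.

Trimming can flip the trend outright. Should the interior covariance be negative and keep dropping, higher-recombination windows there are substituting more slowly, an effect the faster ends can hide. Purifying selection is a plausible, unproven cause. Others have had mixed results, so confirm the pattern chromosome by chromosome.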